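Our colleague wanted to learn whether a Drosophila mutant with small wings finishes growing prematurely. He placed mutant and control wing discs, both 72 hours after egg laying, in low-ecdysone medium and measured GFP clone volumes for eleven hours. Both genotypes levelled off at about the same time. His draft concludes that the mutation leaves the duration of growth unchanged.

The conclusion is premature, because a medium that stalls both genotypes could conceal a difference. Young discs may be held back by extracellular adenosine, which secreted deaminases remove in the animal. He should repeat the cultures with adenosine deaminase at 8.3 ng/ml from dissection, alongside vehicle-treated siblings of each genotype, and score late mitoses and volume increase. Those controls matter because the size of the benefit is unestablished. If growth lasts longer, he should compare genotypes in supplemented medium. This test comes before adding insulin, and methoprene is reportedly unhelpful.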